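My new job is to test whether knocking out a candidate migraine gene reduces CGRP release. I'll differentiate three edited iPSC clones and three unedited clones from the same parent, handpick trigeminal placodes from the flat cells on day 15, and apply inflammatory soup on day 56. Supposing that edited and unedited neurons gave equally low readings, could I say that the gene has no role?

Genetic background would be most people's first objection, but all my clones share a parent.

I'm more bothered by a purification that both groups undergo before they mature. Cells can owe their identity partly to the cells beside them. If separation removes the trait under study, treating both groups identically only ensures that both lack it, and their agreement means very little.

For trigeminal placodes, that is what picking does. CGRP disappears and the neurons become non-peptidergic. The flat cells I'd be discarding probably provide a fate signal, though its nature is unknown. My controls would already be near the floor, leaving the knockout nowhere to fall, and I might dismiss a gene that matters.

I need controls that release CGRP on stimulation, and that means replating placodes and flat cells together. For every clone, I'll lift the full dish with Accutase on day 15 and work it gently into single cells. I'll seed 200,000 total cells/cm² on Matrigel, in N2 and vitamin A-free B27 medium with 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. On day 56 I'll compare 24 hours of soup with vehicle, keeping forskolin equal. Only if the unedited clones show a clear rise, which should be around threefold, will I interpret a lack of difference between genotypes.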